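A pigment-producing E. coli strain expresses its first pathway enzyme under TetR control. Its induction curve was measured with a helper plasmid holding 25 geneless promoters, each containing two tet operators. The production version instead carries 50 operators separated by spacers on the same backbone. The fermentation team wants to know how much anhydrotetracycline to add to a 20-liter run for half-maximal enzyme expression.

The required amount is 20 liters × K, the production strain's midpoint concentration. Before induction, total TetR is approximately T = R + SR/(D + R), with free repressor R, site concentration S and effective dissociation constant D.

Both strains share S, but bare operators sequester better than promoter-embedded ones, implying smaller D. Thus R falls, lowering K and fold induction while raising leak. The old dose should overshoot, with more enzyme made before induction.

The shift's size is not established. Titrate the production strain under fermentation conditions, including lower doses, and calculate from its fitted K.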